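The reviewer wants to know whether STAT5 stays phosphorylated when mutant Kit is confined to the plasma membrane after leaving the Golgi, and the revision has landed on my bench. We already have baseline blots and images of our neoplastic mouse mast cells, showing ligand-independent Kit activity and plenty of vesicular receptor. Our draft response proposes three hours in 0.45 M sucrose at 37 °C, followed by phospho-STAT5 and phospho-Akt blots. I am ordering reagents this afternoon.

I need to block clathrin and raft uptake together from time zero, so I am ordering Pitstop 2 and filipin. Sucrose alone closes the clathrin route, but active Kit then appears to enter by a filipin-sensitive one and is degraded within our three hours. We could end up describing receptor loss as retention.

I will use 50 µM Pitstop 2, which avoids sucrose's osmotic stress, plus 1 µg/mL filipin, freshly dissolved and shielded from light. Both stay on throughout. Since other groups get mixed results and the rescue rests on one mouse line, I will first compare vehicle, each drug and the pair.

Half of each sample goes to staining, where I need Kit at the cell boundary. The rest goes to blotting, where mature 160 kDa Kit divided by p85 must hold up against vehicle. I must exclude the immature 145 kDa band.

If both checks pass, I will normalise each phosphoprotein to its total and inspect the filipin-only control. Persistent STAT5 signalling with weaker Akt signalling is still only a prediction.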